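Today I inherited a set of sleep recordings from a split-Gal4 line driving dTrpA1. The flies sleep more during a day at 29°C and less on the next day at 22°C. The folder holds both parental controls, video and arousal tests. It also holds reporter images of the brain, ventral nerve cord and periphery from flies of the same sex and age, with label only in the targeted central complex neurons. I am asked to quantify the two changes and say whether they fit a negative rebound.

I should go ahead with the standard analysis against the parental controls. For the warm day and the recovery day separately, I will calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline), and report each effect with its confidence interval against both controls. I will use the video and arousal data to confirm that the inactivity is sleep.

A drop after induced sleep can mislead when a driver also labels the ventral nerve cord. Brain cells may then induce the sleep while cord cells cause the drop, and I would repeat the experiment with tsh-Gal80 before interpreting it. Here, however, the cord and periphery were imaged, and only the central complex target is labelled. There is no cord expression for Gal80 to remove, so those crosses would add weeks without separating anything.

If both effects hold, I will report that activating these neurons induces sleep and is followed by a decrease consistent with a negative rebound. I will offer discharged sleep pressure as an interpretation, since these recordings do not establish the mechanism.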